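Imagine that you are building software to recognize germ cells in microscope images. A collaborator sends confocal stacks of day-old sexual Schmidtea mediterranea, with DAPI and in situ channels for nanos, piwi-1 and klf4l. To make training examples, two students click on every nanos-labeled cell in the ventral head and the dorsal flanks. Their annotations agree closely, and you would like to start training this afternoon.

Your program will learn whatever mistake those students share. In the ventral head of such young worms, only about two fifths of nanos cells also express piwi-1, as a germ cell should. The remainder really do transcribe nanos, but probably belong to the soma. A model faithful to these clicks would get the male cells in the flanks right and report about two and a half times the true female number.

Relabel first. Make sure piwi-1 is clear in neoblasts at the relevant depth and in almost every dorsal nanos cell. Then, with the eyes masked, have annotators judge each channel independently in individual slices, because projections can stack a neoblast over its neighbor. Assign "germ cell" only where nanos and piwi-1 encircle one nucleus. Give nanos-only cells their own class, and leave piwi-1-only cells out of the germline.

Could klf4l supply the labels instead? It reaches just over half of the female germ cells, so it cannot. Support for these fractions is still narrow, so check them against your revised annotations, worm by worm.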